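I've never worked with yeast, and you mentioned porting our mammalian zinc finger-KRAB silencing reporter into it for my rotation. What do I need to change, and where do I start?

Replace KRAB first, because budding yeast lacks its partner KAP1. I'd use Mxi1, expecting reversible repression rather than lasting silencing.

- Keep the fingers and NLS, but express the fusion from inducible GAL1. Three-finger repressors can stall growth, probably by silencing native genes, and GAL1 may not prevent that. Build TetR-NLS-Tup1 and a four-operator tet reporter in parallel, since TetR's longer site is more selective.
- Put your binding sites just upstream of a moderate yeast promoter, such as ADH1, driving yeast-optimised GFP.
- Use yeast terminators, remove introns and integrate both cassettes.

Start by borrowing a galactose-competent strain and integration vectors, then transform in the reporter using lithium acetate. Colonies take two to three days at 30°C. Confirm fluorescence, add the repressor, and compare growth and signal with a fingers-only control after moving from raffinose to 2% galactose overnight. If growth or repression is poor, continue with the TetR version.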